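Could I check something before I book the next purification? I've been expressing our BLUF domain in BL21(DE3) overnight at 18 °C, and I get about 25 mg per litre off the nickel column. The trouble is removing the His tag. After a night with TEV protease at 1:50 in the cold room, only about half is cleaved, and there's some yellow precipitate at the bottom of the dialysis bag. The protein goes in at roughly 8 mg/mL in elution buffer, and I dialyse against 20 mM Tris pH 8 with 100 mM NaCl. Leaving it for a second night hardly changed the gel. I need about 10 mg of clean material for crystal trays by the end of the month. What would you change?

I'd dilute the protein to 1 to 2 mg/mL and keep the salt up during cleavage. The yellow precipitate means your BLUF domain is coming out of solution, and aggregation would also explain the stalled digest. TEV may be dying too, since your buffer has no reducing agent.

For the next prep, I would make these changes:

- Desalt straight after elution into 50 mM Tris pH 8, 300 mM NaCl, 5 to 10% glycerol and 0.5 mM TCEP. This removes the imidazole and leached nickel promptly. Check that the pH is at least a unit from the pI of both the tagged and cleaved forms.
- Use fresh TEV at 1:20 by mass, for two hours at room temperature and then overnight in the cold, wrapped in foil.
- Spin, pass it back over nickel with about 20 mM imidazole, and finish the flow-through by gel filtration. Concentrate only at the end.

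Before booking, try 50 µL digests with any leftover protein, comparing 100 and 300 mM NaCl at 2 and 8 mg/mL. Include a known TEV substrate if you can, and run supernatants and pellets separately. Mostly uncleaved protein in the pellet points to aggregation before cutting, which the changes above should help. Mostly cleaved protein means the product is less soluble, so screen pH and salt. If the control isn't cut, replace the TEV.

If everything stays soluble but still stops halfway, the site is probably obscured, quite plausibly by oligomerisation. Adding a few linker residues usually helps, but with your deadline I'd harvest the cleaved fraction and also set trays with tagged protein. Be aware that mixed oligomers will carry cleaved subunits back onto the nickel, so check the eluate.

Your yield leaves plenty of room. Two litres gives about 50 mg, so you need only 20% overall recovery, and growing three would make that comfortable.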